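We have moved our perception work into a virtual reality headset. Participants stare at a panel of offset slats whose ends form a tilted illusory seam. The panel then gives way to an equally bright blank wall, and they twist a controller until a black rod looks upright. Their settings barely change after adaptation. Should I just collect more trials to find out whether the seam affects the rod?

Change the wall first. Tilt aftereffects weaken when adapting and test backgrounds differ, even at equal brightness, so a blank wall can mask transfer. Show the rod over slats with the adaptor's orientation, width, spacing and luminance, on the same panel. Make them continuous and place them midway between the original slat positions. Retain the blank wall and add short perpendicular slats as comparisons of equal mean luminance. Subtract unadapted settings separately for each background, then compare shifts within participants. Evidence is limited, so confirm the gain in your headset.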